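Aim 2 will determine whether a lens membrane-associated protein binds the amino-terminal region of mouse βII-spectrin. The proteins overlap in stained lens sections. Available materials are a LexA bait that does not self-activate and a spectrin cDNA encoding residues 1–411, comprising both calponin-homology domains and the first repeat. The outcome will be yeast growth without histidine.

The primary comparison will be prey 185–411 against prey 169–411, with 1–411 covering possible CH1 binding. The start at 185 intentionally removes the first CH2 helix, because preys retaining it can appear nearly inactive even without CH1. Expressed preys will be ranked by growth at 0, 1, 2, 5, 10, 25, 50, 100 and 200 mM 3-aminotriazole. Greater tolerance after helix removal will be read as evidence of inhibition, subject to specificity checks with bait mutants and matching paralogue truncations. No negative conclusion will rest on intact-domain preys alone.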